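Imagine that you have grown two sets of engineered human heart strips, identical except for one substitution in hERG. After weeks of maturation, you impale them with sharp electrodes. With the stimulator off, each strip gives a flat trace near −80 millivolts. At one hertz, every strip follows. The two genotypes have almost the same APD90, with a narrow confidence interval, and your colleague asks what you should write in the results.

You should write that you found no appreciable difference at one hertz.

When would I hesitate over that sentence? I would hesitate if the tissue beat by itself. Then one genotype might creep to a more positive voltage late in diastole and launch its action potential from there. A stimulus can get in ahead of that creep, which is probably how pacing sometimes hides a real difference. In such tissue, we would also analyse the natural beats, their take-off voltages and their upstrokes.

But remember what you saw with the stimulator off. The trace was flat, at the same voltage in both groups. Your pulses cannot have interrupted a drift, because there was none. And did you lose the strips with long action potentials, as you might at fast rates? You did not, since every strip followed.

So finish in the normal way. Use the mean of at least ten settled beats from each strip, allow for batch, and give the interval with your estimate. Your conclusion stands for these tissues at this rate.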